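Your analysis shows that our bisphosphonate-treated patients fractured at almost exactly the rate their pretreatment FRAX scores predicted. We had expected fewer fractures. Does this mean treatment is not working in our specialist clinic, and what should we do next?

No, this result alone does not show that treatment is failing. FRAX is not an untreated control group. Specialist patients often have risks it understates, such as multiple, recent or vertebral fractures, falls and high glucocorticoid doses. If their true untreated risk were 1.4 times the prediction, a 30% reduction would bring them almost exactly back to it. That is my leading explanation, although these data cannot prove it.

Next most likely is limited exposure, since around half of patients stop oral bisphosphonates within a year or so. Check dispensing records, including whether at least 80% of days were covered. Closer imaging may also inflate your count, so exclude old or incidentally found vertebral fractures. Look at the confidence interval too, as it may include a worthwhile benefit.

I would start with adherence and serial BMD, then compare hip and other fractures separately. Stable or rising BMD, or suppressed CTX or P1NP, is reassuring. To estimate effectiveness, compare new users with similar untreated patients from the same referral stream, aligning start dates and adjusting for falls and the number, site and recency of fractures. Some confounding will remain.

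If you use Canadian FRAX with BMD, also recalculate expected fractures for patients whose fractures all preceded the scan by over two years. Multiply major fracture probability by 1.3 after clinical vertebral or multiple fractures, and hip probability by 1.7 after multiple fractures. These factors are approximate, so treat this as a sensitivity analysis.

Meanwhile, continue treatment. Review anyone with two or more fractures on therapy or significant bone loss for dosing errors and secondary causes. Intravenous zoledronate suits poor adherence or absorption, while anabolic therapy is worth considering for those fracturing despite good adherence.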